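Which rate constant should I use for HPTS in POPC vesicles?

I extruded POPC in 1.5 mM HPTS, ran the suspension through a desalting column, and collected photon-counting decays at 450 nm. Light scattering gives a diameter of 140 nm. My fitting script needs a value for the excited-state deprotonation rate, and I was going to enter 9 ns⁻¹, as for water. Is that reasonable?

The column step matters here, because it leaves you looking at trapped dye alone. That millimolar dye shares its compartment with tens of millimolar inner-leaflet lipid, and membrane interaction probably explains why it can deprotonate at only about half the bulk rate. Arguing that little of the lumen lies near the wall assumes the dye is evenly spread.

Enter 5 ns⁻¹ and allow it to vary from 2 to 12 ns⁻¹. Fit the early decay, convolved with your instrument response, and handle the recombination tail separately. Report an effective rate, as free and associated dye may both contribute.

Then measure free HPTS, vesicles before the column, and freshly filtered vesicles, all at the same pH in the same buffer. Only the last should be clearly slower, since external dye dominates before filtration. If it also gives 9 ns⁻¹, look for leakage or carryover first.

The starting value has little replication, and binding is an inference that you can test by anisotropy. For proton transfer at the membrane surface itself, you would need a tethered derivative.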